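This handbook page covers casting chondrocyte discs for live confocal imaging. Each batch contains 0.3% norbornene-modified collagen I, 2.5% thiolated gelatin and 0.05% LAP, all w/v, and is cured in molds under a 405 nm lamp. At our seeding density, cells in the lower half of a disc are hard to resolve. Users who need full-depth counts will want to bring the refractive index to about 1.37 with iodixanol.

Most people would simply stir iodixanol into the resin, and here that is correct. Iodixanol prevents setting when collagen must assemble into fibrils on warming, whereas these discs set through light-driven covalent bonds.

1. Include iodixanol at a final 22% w/v, because this gives an index near 1.37.
2. Confirm the value by refractometry, since other ingredients also contribute.
3. Add the cells and fill the molds as usual, because the resin remains workable.
4. Cure at 405 nm, testing doses around 500 mJ/cm², since light is what builds this network.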